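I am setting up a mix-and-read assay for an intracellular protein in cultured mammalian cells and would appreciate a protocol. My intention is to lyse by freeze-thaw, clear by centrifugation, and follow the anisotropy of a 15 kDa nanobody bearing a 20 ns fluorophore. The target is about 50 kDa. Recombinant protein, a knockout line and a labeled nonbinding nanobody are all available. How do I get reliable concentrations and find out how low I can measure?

Build nuclease digestion in from the start. Centrifugation leaves soluble DNA and RNA behind, however clean the liquid looks, and they may hinder the probe's rotation through viscosity or dye binding.

The Perrin equation, r = r0/(1 + τ/θ), shows why this matters. With r0 = 0.4, lifetime τ = 20 ns and rotational correlation time θ near 0.6 ns per kDa, your probe should read 0.12 free and 0.26 bound. A 50% increase in θ moves the free value to 0.16, consuming about a quarter of the window.

1. Suspend 50 million cells per mL in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Freeze and thaw three times.
2. Add a Benzonase-type enzyme, which needs that magnesium, and digest DNA and RNA for 90 minutes at 37 °C. Try a lower temperature for a fragile target.
3. Centrifuge for 20 minutes at 20,000 × g and 4 °C. Give the supernatant 10 minutes with probe, then read.
4. Compare the nonbinding nanobody in buffer, treated lysate and an enzyme-free incubation. Raise the dose or time until background stops falling. Verify by immunoblot that the target remains whole and soluble.
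5. Investigate any remaining offset with probe-free lysate for optical effects, and afterward test for nonspecific binding.
6. Subtract a parallel nonbinding-nanobody reading from each sample, using the same dye. This corrects the offset, but it cannot replace digestion because lost range stays lost.
7. Spike recombinant protein into identically treated knockout lysate, staying under saturation. Top up wells with knockout lysate so that all contain the same total amount.
8. Report 3.3σ/slope as the detection limit, with σ the standard deviation of digested, target-free blanks.

Viscosity is a likely explanation but has not been proven. Measure the improvement in your own cells and describe it as nuclease-sensitive background.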